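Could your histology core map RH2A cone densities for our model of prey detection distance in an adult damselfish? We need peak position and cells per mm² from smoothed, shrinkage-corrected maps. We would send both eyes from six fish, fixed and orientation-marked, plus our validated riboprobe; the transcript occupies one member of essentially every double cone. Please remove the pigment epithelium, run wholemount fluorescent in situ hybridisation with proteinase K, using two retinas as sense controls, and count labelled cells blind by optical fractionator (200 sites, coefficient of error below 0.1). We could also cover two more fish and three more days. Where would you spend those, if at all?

Twelve retinas, less two sense controls, leave ten maps from six fish. With 200 sites each and a coefficient of error below 0.1, two more animals would improve precision only modestly. What matters more is whether each cone in the living eye becomes a counted cell.

Fixation changes area and mounting can confuse direction, but shrinkage correction and orientation marks cover both. Then the pigment epithelium comes off. What might leave with it? In fish its processes wrap around the photoreceptors, so peeling can tear cones away. Losing only outer segments matters little, since the transcript lies in the inner segment and around the nucleus, but deeper tears remove the signal.

Proteinase K then acts on that exposed layer. Too much digestion can shed cones during hot hybridisation and washing, while too little can leave tightly packed cells unlabelled. Either risk could vary across the retina, lowering the peak density or moving it.

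Would anything planned reveal this? Probe validation establishes what is labelled, and sense controls reveal false signal, but neither detects missing cells. Blind counting can give a precise estimate of the survivors, and smoothing can turn a damaged patch into a plausible gradient. More fish processed identically would share the bias, which would pass into your detection distances.

Fortunately, essentially every double cone should contribute one labelled cell, and double cones can be recognised unstained in a regular mosaic. They provide a reference count, while holes in that mosaic betray tearing.

I would spend the two fish and three days on a pilot before processing the rest. We would image the double cone mosaic just after peeling, in mapped fields including the densest region, then count labelled cells in the same fields after hybridisation, allowing for shrinkage. If the mosaic is intact and the counts agree, we run your protocol unchanged. If labelled counts fall short, we map unstained double cones as the RH2A estimate. If peeling itself leaves holes, we bleach the adherent pigment instead and count double cones.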